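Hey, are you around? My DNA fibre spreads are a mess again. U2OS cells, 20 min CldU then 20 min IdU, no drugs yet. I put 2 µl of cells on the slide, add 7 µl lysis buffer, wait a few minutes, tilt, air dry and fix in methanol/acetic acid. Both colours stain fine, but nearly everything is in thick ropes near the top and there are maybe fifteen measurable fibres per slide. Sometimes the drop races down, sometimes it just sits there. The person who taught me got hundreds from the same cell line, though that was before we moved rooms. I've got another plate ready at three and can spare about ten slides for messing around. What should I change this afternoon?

Ropes usually mean too many cells, so dilute first. The erratic drop also suggests that drying differs in the new room.

1. Use four slides to test your usual density and a fourfold dilution in duplicate, aiming for roughly 500 to 1,000 well-dispersed cells per 2 µl.
2. With the dilution, use the other six to try 2, 5 and 8 minutes of lysis, stirring the buffer in gently. A racing drop needs longer, while a stuck one has probably dried too much.
3. Tilt to about 15 degrees, away from vents, adjusting so the drop takes a few minutes to descend.

If ropes persist, try fresh lysis buffer and another box of slides. Mixing labelled cells 1:3 with unlabelled ones also makes tracks easier to separate.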